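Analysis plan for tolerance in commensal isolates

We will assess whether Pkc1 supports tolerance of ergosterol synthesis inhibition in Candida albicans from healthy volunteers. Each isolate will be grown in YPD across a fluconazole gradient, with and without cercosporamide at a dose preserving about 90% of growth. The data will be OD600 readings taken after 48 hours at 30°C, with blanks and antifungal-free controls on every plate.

Keep cercosporamide and compare the curves in the standard way. Its false negatives, and its reported protection of hypersensitive mutants, arise with terbinafine, where staurosporine is the appropriate choice. Our partner drug is fluconazole, which cercosporamide is known to enhance, so no substitution is needed. We will divide blank-corrected readings by their matching antifungal-free controls and identify the lowest concentration that suppresses growth by 80%. A decrease in that concentration with cercosporamide will be taken as support for Pkc1 involvement in the isolate's tolerance.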